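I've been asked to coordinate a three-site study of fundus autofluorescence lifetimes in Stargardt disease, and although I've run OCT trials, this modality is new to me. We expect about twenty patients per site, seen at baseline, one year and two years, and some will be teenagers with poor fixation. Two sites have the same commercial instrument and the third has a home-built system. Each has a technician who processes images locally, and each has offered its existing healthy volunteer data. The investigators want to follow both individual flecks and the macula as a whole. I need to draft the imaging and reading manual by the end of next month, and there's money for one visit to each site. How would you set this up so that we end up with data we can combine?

I'd have technicians upload raw decays to one reading centre, and analyse change within each eye, adjusting for site. Treat the home-built system separately until it shows agreement.

- Standardise dilation, spectral channels and minimum photon counts (about 1,000 per binned macular pixel). Image before fluorescein or flash photography, and record lens status.
- For poor fixation, register and sum short, tracked acquisitions.
- Fix one fitting model, using each instrument's measured response.
- Fix the binning too, since pooling a fleck's or region's photons can give longer lifetimes than dim pixel fits. This doesn't hold everywhere, so check both on each instrument's files.
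- Have masked readers centre ETDRS grids using OCT and track flecks on registered intensity images, scoring atrophy separately.
- Visit before enrolment, imaging the same lifetime standard and ideally three travelling volunteers twice everywhere. Existing controls confound site with age, so cannot calibrate instruments.

Repeat the standard monthly, and duplicate baseline scans to establish the smallest detectable change.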